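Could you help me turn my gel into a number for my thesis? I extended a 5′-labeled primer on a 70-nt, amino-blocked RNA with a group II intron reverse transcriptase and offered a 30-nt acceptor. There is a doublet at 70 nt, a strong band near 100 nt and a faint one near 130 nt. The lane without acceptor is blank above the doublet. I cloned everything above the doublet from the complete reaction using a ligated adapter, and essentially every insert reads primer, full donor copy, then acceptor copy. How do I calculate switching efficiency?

The standard calculation treats every product above the completed donor copy as a switch to acceptor, and its weakness is that a gel shows only size. This kind of enzyme can move onto a second donor, internally or at its blocked end, and leftover primer can apparently begin at template ends. When those products are present, even a band at the predicted position must be discounted to the share that contains acceptor.

Your clones settle that question. Adapter ligation would have recovered cDNAs with or without acceptor, yet essentially all had the intended structure, and your blank control agrees. You can use the standard calculation as it stands.

First, choose an exposure with no saturated pixels and subtract the lane background.

Second, draw one box around both bands of the 70-nt doublet and call its intensity U. The upper band reflects a few non-templated nucleotides, so it belongs with the unswitched copies. Ignore the primer and anything else below the doublet, since those molecules never reached the end of the donor.

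Third, add up the signal above the doublet, including the bands near 100 and 130 nt, and call it S. Do not divide by length or count the top band twice. Every molecule has a single label, however many templates it has copied.

Fourth, calculate efficiency as 100 × S / (U + S). Weighting the bands by their read fractions would only multiply each by about one, so there is nothing to correct.

Finally, repeat the measurement for any replicate reactions run under the same conditions and give the mean and spread. In your thesis, define the value as the percentage of completed donor copies that went on into acceptor, and cite the clones and the control lane as the basis for your band assignments.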